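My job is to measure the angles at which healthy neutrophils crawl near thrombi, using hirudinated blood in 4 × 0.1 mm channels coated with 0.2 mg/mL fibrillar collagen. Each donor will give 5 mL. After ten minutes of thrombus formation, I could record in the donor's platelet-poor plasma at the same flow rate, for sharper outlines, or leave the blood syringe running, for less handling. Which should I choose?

The sharper outlines come partly from making the target stop changing. That gives me pause, because the change may be what generates the signal. Anything released during assembly, into a stream that sweeps it away, will dwindle when the building material runs out.

Plasma feels physiological, but it brings hardly any platelets, and their arrival probably sustains the attractant that neutrophils follow against the current. Buffer is known to slow the cells and erase their upstream preference. The separate roles of platelets, red cells and plasma are unresolved, so I can't be certain that plasma would fail too, but I can't assume it would work. I'd risk a flat distribution of angles and a report that healthy cells don't steer.

The blood stays on, since upstream crawling goes with continued perfusion and thrombus growth. From Q = γwh²/6, a shear rate of 100 s⁻¹ requires 40 µL/min. Ten minutes of formation and twenty of recording will use 1.2 mL plus dead volume, which we can easily spare. For contrast I'll put 1 µM DiOC6 and 2 µg/mL Hoechst into the blood, and I'll deal with the shifting edges by segmenting them repeatedly through the movie.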